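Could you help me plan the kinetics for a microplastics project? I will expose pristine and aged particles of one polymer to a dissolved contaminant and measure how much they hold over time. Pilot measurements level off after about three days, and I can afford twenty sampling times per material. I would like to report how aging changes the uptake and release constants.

Your choice of equation could decide the answer. Uptake often starts with a surge as diffusion layers build inside the plastic. A single exponential pinned to zero can match the data nicely while overstating k up to roughly tenfold, even turning a decrease on aging into an increase.

1. Spread samples from the first minutes to the plateau, crowding them early. Keep depletion under 10% and the isotherm linear.

2. Leave out (0,0) and fit q = qe − (qe − q0)exp(−kt), with q0 adjustable.

3. Starting from those values, fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from q(0) = 0. Keep parameters positive and try several relaxation times τ, with initial rate r0 ≈ q0/τ.

4. This model is only lightly validated, so adopt it if it consistently clears systematic early residuals. Use step 2 if the surge ended before sampling began. If neither wins, report the range.

5. Compare the release constant k, the partition coefficient K = qe/Cw and the uptake constant ku = K·k separately, expressing both qe and the water concentration Cw per unit mass. Aging can raise ku while lowering k.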